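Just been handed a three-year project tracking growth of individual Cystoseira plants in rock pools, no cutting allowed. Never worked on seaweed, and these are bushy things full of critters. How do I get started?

Start with a pilot on about 20 plants, to learn whether you can find them again and measure them repeatably. Have a local specialist confirm the species, since many are now called Ericaria or Gongolaria, and show you the perennial axes and seasonal branches. Many shed those branches annually, so a healthy plant can shrink dramatically.

Count everything on one holdfast as an individual. Fix a numbered tag to nearby rock with marine epoxy putty, photograph it, and map the holdfast by its distances from two bolts. Tags on the plants themselves tend to chafe.

Use main axis length as your measure of lasting growth, adding axis number if there are several. Also record maximum length, two crown widths, fertility and breakage, always measuring widths submerged. Leave the critters in place and score fouling from 0 to 3. I'd avoid bundled girth, which includes the animals and can snap branches. Remeasure the pilot plants the next day without seeing your first figures. Axes grow slowly, so if the error rivals expected annual growth, rely on change over the whole study.

Then tag around 60 to 100 plants of all sizes across ten or so pools, allowing for losses and noting pool depth and shore height. Visit quarterly, compare the same month between years, and account for both plant and pool in the analysis.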